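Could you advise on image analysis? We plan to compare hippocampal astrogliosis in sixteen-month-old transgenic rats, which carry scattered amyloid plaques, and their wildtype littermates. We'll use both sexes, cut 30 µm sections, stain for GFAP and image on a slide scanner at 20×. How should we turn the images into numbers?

Your pathology comes in patches, so any region you outline will mix responding tissue with much else. A sum over both mutes the response, and can erase it if the remainder shifts the opposite way. A drug that releases carbon monoxide can work without detectably raising that gas in an organ, probably because its small contribution is lost in the natural pool.

Your contribution of interest is the GFAP around plaques, and your background is every other astrocyte. That background may also fall. In plaque-bearing mice, whole-hippocampus coverage can end up below wildtype despite conspicuous clusters, wrongly suggesting no astrogliosis. Mouse results are inconsistent across labs, and in rats this is only a suspicion, which two measurements will let you test.

Take seven or eight matched sections, and outline the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. Apply one threshold for total coverage, then keep only the large objects in that same mask for clustered coverage. The mouse starting cutoff is 1400 µm², but your species and imaging differ, so tune it on pilot images to exclude most single astrocytes. Lock it before comparing genotypes, and report both values in every region, allowing that they may point opposite ways.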